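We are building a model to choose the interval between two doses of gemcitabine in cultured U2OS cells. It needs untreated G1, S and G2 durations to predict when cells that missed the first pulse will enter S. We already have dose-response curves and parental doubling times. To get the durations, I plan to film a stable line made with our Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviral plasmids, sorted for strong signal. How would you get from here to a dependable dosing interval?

Your interval will inherit any timing error in the reporter line, and two choices could make it too long. H1-Maroon1 can impair U2OS proliferation when stably delivered by lentivirus. Sorting for strong Cdt1 and SLBP also enriches quiescent or senescent cells, which your model would read as a very long G1. I would proceed as follows.

1. Remove H1-Maroon1 before producing virus, since the other reporters supply all three durations. Check your map, cut with EcoRI, gel-purify and religate the backbone, and verify the junction by sequencing.
2. Because the remaining signals all fluctuate, add SV40-driven resistance cassettes at the MluI sites. Use neomycin resistance on the SLBP construct and hygromycin resistance on its partner.
3. Package each construct alone and transduce with both. Apply about 200 µg/mL G418 and 150 µg/mL hygromycin for four to seven days, as your kill curves direct.
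4. Wait at least 48 hours after splitting, then sort unsynchronized cells along the cycling trajectory, displaying Geminin against SLBP with Cdt1 as color. Geminin is low in G1, intermediate in S and highest in G2. Cycling G1 cells show only modest Cdt1 and moderate SLBP.
5. Exclude the Geminin-low group brightest for both. Set the cutoff by staining a sister culture, where this group has little Ki67, abundant p21 and enlarged nuclei.
6. Bank cells promptly, and guard against drift by thawing and re-sorting replacements within a month.
7. Merge the three channels to segment nuclei, subtract perinuclear background, and review tracks through cytokinesis.
8. Validate the gates by DNA content, record a full-length pilot, and compare doubling time with your parental values. That comparison matters because evidence for the histone defect is limited to lentiviral U2OS and does not establish its size, so there is no correction factor to apply.

Once growth agrees, fit the model to the tracked durations and test its predicted interval in parental cells, since the drug itself will alter progression.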